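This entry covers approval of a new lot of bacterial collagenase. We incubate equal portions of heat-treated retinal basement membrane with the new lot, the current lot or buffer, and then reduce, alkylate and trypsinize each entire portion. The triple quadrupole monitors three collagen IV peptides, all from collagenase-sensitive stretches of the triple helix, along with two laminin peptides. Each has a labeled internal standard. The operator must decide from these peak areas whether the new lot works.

The natural first move is to look for a fall in collagen IV signal, and for this assay that is correct. It would mislead in an untargeted analysis of the whole digest, where collagen IV stays prominent, probably through peptides from its resistant NC1 domains. Our instrument records only susceptible helical peptides for collagen IV, so NC1 cannot contribute.

1. Divide each peptide's area by that of its internal standard, because injection and ionization vary between runs.
2. Confirm that the buffer control gives clear collagen peaks, because a loss can only be measured from a detectable starting level.
3. Calculate the percentage remaining as 100 × treated ratio / buffer ratio. Expect a low value, since cleavage within a monitored peptide removes its signal.
4. Check that the laminin peptides are still readily detected, which guards against sample loss or failed trypsin digestion.
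5. Approve the new lot if its collagen loss matches that of the current lot within replicate variation, since this shows comparable performance under our conditions.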